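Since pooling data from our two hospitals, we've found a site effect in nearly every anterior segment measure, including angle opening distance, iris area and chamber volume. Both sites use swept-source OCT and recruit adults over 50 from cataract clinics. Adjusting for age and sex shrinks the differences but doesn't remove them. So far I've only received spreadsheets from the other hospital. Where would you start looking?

I'd start with how the images were measured. When nearly everything shifts together, a shared step such as scleral spur placement, scaling or software is the best bet. Ask for about 20 de-identified raw scans and their protocol, then have your grader measure them masked to the original values. If the numbers change, the problem is analysis. If they agree, look at acquisition or patients.

1. Check the device model, software version, refraction correction and variable definitions, including 500 versus 750 µm and which meridians were used. Compare spur placement too, and ask whether both sites correct the automatic outlines, which can leave out iris tissue at the root and pupil margin. Regrading everything in one pipeline fixes most of this.
2. Compare pupil diameters, because lighting and dilating drops change the angle and iris area substantially. Adjust for pupil size, exclude dilated scans and standardise room illumination.
3. Compare ethnicity, axial length, lens vault and exclusions, since cataract clinics can see quite different patients. Make sure nobody included pseudophakic eyes or previous iridotomies.

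While you wait, plot the spreadsheets by site. A difference in central corneal thickness or spur-to-spur width hints at measurement, while a pupil difference points to lighting.

If it remains unexplained, scan 10 to 15 volunteers at both hospitals to estimate the instrument offset. Failing that, estimate associations within each site and combine them, which is safer than forcing the means to match.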